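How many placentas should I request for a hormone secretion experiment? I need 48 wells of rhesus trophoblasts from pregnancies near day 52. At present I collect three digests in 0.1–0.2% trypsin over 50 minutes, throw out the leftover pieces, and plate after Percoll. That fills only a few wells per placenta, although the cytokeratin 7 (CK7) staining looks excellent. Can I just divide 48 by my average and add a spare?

Measure your yield again before ordering, because those leftover pieces may contain most of your trophoblasts. Later digests can supply far more usable cells, with little stroma after Percoll and attachment. Your current wells may also be misleading: around half of early-digest cells can be an unidentified CK7/vimentin double-positive population, which would make secretion per well hard to interpret.

On your next placenta, set the first three digests aside. Continue with five 30-minute rounds of 0.2% trypsin, shaking at 37 °C, and quench each supernatant with serum to 10%. Pellet, pool and filter those five, spin for 20 minutes on 30%/65% Percoll, and plate the washed interface on collagen.

A day later, co-stain early and late cultures. Count CK7-positive, vimentin-negative cells as a percentage of all nuclei, and aim for at least 90%. This check matters because the pattern has only one laboratory behind it.

Then divide 48 by the number of acceptable wells per placenta and round up. Request more if needed for biological replication, since wells from one placenta are not independent.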